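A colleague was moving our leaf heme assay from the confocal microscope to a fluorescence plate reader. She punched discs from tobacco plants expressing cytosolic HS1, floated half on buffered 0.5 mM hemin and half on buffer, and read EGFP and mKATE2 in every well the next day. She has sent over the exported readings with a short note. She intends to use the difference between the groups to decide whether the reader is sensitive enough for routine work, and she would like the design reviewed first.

This comparison cannot fairly test the reader. Bathing leaf discs in hemin without surfactant can leave even a cytosolic sensor unchanged, probably because little gets in. A treated-to-mock value near 1 could therefore lead her to reject a good instrument. Extracting the discs would not help, because extracts include hemin stuck to the surface.

She should repeat the plate using the leaf's own heme synthesis.

1. Cut discs from leaves of matched age on at least three plants, since young leaves have more labile heme. Include discs without sensor as blanks for every treatment.
2. Float one set on 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for about 24 hours in darkness. This precursor raises heme.
3. Give another set 0, 125, 250 and 500 µM gabaculine for 24 hours, going higher if needed. It inhibits ALA synthesis and lowers heme.
4. Subtract the blanks, divide each well's summed EGFP signal by its summed mKATE2 signal, and divide that ratio by the matching mock ratio.
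5. Check that the baseline ratio is independent of expression level, using mKATE2 brightness as a guide.
6. Accept the assay if that check passes, ALA lowers the ratio and gabaculine raises it, as expected when heme quenches EGFP. Total extractable heme need not follow.
7. If neither compound registers, image the same discs on the confocal before blaming the reader.

The same treatments suit plastid and mitochondrial sensors, but nuclei barely respond and make a poor benchmark.

Poor uptake has not been proven, and results differ between labs. She should keep a row of hemin wells and their vehicle controls to check her own material. If ALA works on that plate and hemin does not, delivery is the likely problem.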